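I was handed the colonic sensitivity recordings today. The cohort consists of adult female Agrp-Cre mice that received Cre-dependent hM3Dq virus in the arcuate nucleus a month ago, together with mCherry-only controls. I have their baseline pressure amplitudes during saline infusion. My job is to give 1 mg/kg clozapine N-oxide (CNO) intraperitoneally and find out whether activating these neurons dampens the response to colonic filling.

Females, hM3Dq and CNO make me stop to check the driver. The breathing hazard I remember arises when the whole Piezo2 lineage carries the receptor. Smaller or intrathecal doses do not rescue that design, so it needs expression restricted to colonic afferents.

My mice are Agrp-Cre, with the receptor in hypothalamic neurons, so that cause is absent and I have no reason to redesign. I will give both groups the planned dose, monitor them normally, and record at a fixed interval. Then I will compare changes from baseline and confirm arcuate expression.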